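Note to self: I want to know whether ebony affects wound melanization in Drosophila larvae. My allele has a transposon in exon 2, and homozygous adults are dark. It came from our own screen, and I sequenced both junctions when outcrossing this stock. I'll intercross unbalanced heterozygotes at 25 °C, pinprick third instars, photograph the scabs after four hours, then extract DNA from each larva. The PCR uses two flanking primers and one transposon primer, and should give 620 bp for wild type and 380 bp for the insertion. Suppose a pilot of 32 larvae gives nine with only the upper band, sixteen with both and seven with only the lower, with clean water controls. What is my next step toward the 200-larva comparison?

Start with the cross. Two unbalanced heterozygotes should give a quarter wild type, half heterozygotes and a quarter insertion homozygotes, or eight, sixteen and eight in your pilot. Nine, sixteen and seven is about as close as you could ask. Having no balancer also helps, since common third-chromosome balancers carry their own ebony mutations, which your PCR would misread.

Those offspring then have to reach third instar and survive the pin. If homozygotes mostly died along the way, the class with only the lower band would be depleted. Thirty-two larvae cannot exclude a modest loss, but nothing here suggests one. Wounding before you know the genotype also keeps you from unconsciously treating the mutants differently.

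Next the larva becomes a DNA prep. Melanin can inhibit PCR, which might selectively remove the darkest responders, but all 32 gave a call. Carryover between tubes would tend to create extra heterozygotes, and you have no excess. The clean water controls argue against contaminated reagents as well.

In the reaction, the shorter product could outcompete the longer one and make heterozygotes look homozygous. Sixteen double-band larvae argue against that. The flanking primers should not efficiently span the whole transposon, so the missing upper band in homozygotes makes sense. Excision could restore that band, but I see no reason to suspect an active transposase, and your sequenced junctions already establish where the insertion sits.

Finally, each gel call gets matched to a photograph. A swap here would leave the ratios looking perfect while blurring any real difference, so this step deserves some care. With 200 larvae you should have about fifty of each homozygote, sharing vials and wounding sessions, which makes for a well-matched comparison.

Go straight to the full experiment with the same cross and PCR. Give each larva one identifier that stays with its photograph and tube, and measure the scabs before looking at the genotypes. I am confident that the genotyping is ready and that another validation round would add little. Whether ebony changes the scab is still open, and that is what the 200 will test.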